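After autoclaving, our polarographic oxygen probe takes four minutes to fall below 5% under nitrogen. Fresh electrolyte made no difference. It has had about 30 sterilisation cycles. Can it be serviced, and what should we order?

Yes, it is very likely serviceable. A stretched or fouled membrane is the usual cause after 30 cycles, so order a membrane cartridge kit with O-rings and electrolyte for your exact model.

- Fit the cartridge without trapping bubbles, polarise for at least six hours and recalibrate.
- Test directly in flowing nitrogen gas, since a sparged vessel can itself take minutes to deoxygenate. Expect below 5% within about 90 seconds.
- If it remains slow, clean the electrodes as the manual directs and inspect the glass around the cathode.
- Cracked glass, or a persistently high zero in fresh sodium sulfite solution, calls for a new inner body or factory service. Compare that quote with an optical probe, if your controller accepts one.

Keep spare cartridges and check the response before each run.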